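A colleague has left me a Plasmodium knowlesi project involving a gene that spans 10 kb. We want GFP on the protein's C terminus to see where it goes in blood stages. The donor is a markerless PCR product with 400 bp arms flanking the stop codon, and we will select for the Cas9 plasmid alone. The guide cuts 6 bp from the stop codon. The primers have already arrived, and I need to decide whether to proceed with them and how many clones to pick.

Arm length becomes a serious concern when the homology lies kilobases from the break, as it would if I were removing this whole gene with a central guide. In that case, 400 bp arms would lose most of their yield and I would extend them to at least 800 bp. Here, though, the cut is 6 bp from the insertion point, so both arms begin essentially at the break. The length of the gene is irrelevant, and doubling the arms would gain very little. I will use the primers we have.

First, I will check that the tag is in frame, that the native stop codon is removed, and that the edit disrupts the guide's target so that Cas9 cannot cut again.

Second, I will amplify the arms and GFP, join one arm at a time using nested primers, and confirm the product's size and sequence. At about 1.5 kb, it should assemble easily.

Third, I will transfect the donor with the Cas9 plasmid and apply our normal selection. I will start watching for 1% parasitaemia during the second week.

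Fourth, once the culture has recovered, I will score the fluorescent fraction, p, at a stage when the protein is expressed. I expect a clear majority to be edited, provided that the tag does not slow growth. A junction band from the bulk culture would tell me only that some integration had occurred.

Fifth, I will clone by limiting dilution. The number to screen for a 95% chance of success is ln(0.05)/ln(1 − p), which rounds up to three if p is 0.7. Picking six should leave spares.

Finally, I will test both junctions, confirm that the unmodified allele is absent, and sequence across the fusion. Then I can freeze two good clones and start imaging.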